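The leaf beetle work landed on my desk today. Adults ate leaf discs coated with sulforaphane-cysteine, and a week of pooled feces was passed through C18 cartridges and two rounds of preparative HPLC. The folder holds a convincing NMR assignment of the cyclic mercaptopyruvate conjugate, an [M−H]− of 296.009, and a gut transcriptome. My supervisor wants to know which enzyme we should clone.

The NMR tells me what was in the final tube. It cannot establish transamination, because a 4-amino analogue that still holds the cysteine nitrogen can change into this hydroxy compound during just such a workup.

What I need most is LC-MS of fresh crude feces extract beside a precursor-free diet control. I will look for 295.025 eluting ahead of 296.009 and follow both through cleanup. To isolate the lighter compound, I will freeze-dry the feces, extract with pure water, wash with dichloromethane, go directly to preparative HPLC, and freeze-dry again. Some will still convert.

Then I need to follow the nitrogen by feeding the [¹³C₃,¹⁵N]cysteine conjugate. Gains of four daltons for the amino form and three for the hydroxy form put both at nominal 299, so I will assign them by retention time. The amino form's ³⁴S peak can also masquerade as labeled substrate at 301.

If the nitrogen stays, L-amino acid oxidases become plausible, although no enzyme has been identified and transamination might run alongside. Cloning can wait until I have tested whether gut extracts need oxygen or a keto acid.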